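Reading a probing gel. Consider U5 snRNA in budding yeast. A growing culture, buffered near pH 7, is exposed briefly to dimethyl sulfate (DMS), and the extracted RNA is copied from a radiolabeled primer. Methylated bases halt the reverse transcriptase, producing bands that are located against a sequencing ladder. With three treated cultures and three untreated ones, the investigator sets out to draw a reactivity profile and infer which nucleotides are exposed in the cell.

Although DMS chiefly reports on A and C, scoring only these bases wastes information. A recurring, DMS-dependent stop at U may signal pseudouridine, which the ladder cannot distinguish from uridine. Such stops belong in the published profile and are omitted only from folding restraints. The connection is tentative and not seen by every laboratory, so verify each site before proposing a structural cause. React a separate, unprobed sample with the carbodiimide CMCT, reverse ordinary adducts at pH 10.4, and repeat the extension beside a sample lacking CMCT. A persistent, CMCT-dependent stop supports pseudouridine.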